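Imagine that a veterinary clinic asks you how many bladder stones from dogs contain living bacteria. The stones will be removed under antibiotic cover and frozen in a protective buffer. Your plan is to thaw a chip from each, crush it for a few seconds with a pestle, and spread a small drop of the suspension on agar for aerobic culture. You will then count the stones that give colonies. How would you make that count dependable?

Start with the crushing. In thawed human kidney stones, a brief hand grind misses about one in four of those that grow after bead beating. With canine bladder stones, you should expect a shortfall and measure it.

What lies behind those misses? The best bet for some of them is scarcity, since a 10 µL drop averages just one colony at 100 colony-forming units per mL. Scarcity cannot cover the heavily colonized stones that also slip through. There, two possibilities compete: beads could liberate cells that a pestle leaves enclosed, or the pieces could simply differ, for instance in mass.

So put a chip in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline and beat it once for 15 seconds. For the first several dozen dogs, take two portions of equal weight and randomly assign one to beads and one to the pestle. Keep buffer volumes equal, include blanks, and compare positives and colony counts. Make beating your working method, and return to the pestle only if it recovers as much.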